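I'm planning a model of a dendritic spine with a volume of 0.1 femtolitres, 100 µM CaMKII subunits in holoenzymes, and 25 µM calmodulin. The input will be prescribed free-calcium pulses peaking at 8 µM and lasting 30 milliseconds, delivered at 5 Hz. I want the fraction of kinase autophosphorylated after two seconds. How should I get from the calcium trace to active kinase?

Your input comes and goes quickly, and its detector has sites that respond at different speeds. With any such detector, the slow sites may still be filling when the fast ones start emptying. Reading occupancy off a steady-state curve hides this, and can turn each fleeting signal into a substantial burst of activity.

Calmodulin's C-lobe is the slow part and its N-lobe the fast one. Their mismatch, along with competition for calcium, is probably why equilibrium loading can overpredict autophosphorylation by 100-fold or more in monomer models given a small, finite addition. That dwarfs the three- to fourfold reduction from allowing only full calmodulin to bind. Your prescribed calcium can't be depleted and your kinase is assembled, so don't borrow the number. Still, I'd suspect the shortcut of making a weak train look effective.

Use your trace to drive mass-action equations with zero, one or two ions on each lobe. Include all nine states both free and kinase-bound, so calmodulin can attach first and finish loading afterward, and make the affinities consistent around every binding cycle. Start with phosphorylation between occupied neighbours at about 1 per second for full calmodulin, and 10 to 20 times slower for one loaded lobe. Plot each state through the train, and compare the two-second output with an equilibrium run to find how much it matters for your pulses.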